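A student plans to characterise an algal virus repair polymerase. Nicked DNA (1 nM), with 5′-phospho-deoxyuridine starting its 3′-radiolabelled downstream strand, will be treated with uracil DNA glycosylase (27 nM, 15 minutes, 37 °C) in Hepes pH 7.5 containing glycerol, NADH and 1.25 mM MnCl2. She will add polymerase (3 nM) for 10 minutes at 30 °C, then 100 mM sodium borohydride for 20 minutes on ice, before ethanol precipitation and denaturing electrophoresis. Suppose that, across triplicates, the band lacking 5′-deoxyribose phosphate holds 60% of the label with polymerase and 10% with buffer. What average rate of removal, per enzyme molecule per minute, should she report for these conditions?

The label starts at the downstream strand's 3′ end and stays there throughout. Glycosylase, in large excess, converts the terminal deoxyuridine to 5′-deoxyribose phosphate, whose removal leaves a slightly shorter labelled strand. Both strands should precipitate similarly, so band fractions represent molar fractions.

The main concern is that the sugar phosphate can also leave spontaneously, during incubation or processing. Borohydride stabilises the remaining groups before precipitation and electrophoresis, and the buffer control experiences the same manganese, NADH, glycosylase and handling. Spontaneous loss is therefore measured at 10%, far short of 60%, and can be subtracted.

Borohydride could also trap enzyme covalently on the DNA, removing label from both bands. However, it arrives only after ten minutes and captures just the intermediates present then, probably a small fraction. NADH is too mild a reductant to trap much beforehand.

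Net removal is thus 50% of 1 nM, or 0.5 nM. Dividing by 3 nM polymerase and 10 minutes gives about 0.017 groups removed per enzyme molecule per minute. She should report this as an average under these conditions, since an endpoint with enzyme in excess does not measure kcat.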